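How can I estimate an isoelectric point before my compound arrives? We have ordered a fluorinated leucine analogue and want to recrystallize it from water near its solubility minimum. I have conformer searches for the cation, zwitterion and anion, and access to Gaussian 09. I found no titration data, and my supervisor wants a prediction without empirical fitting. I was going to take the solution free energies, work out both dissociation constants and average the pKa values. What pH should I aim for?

Your pI is the mean of two pKa values, so any bias they share passes straight into your target pH. The familiar IEF-PCM with UAKS cavities can put them about two units too high. Electron density leaks outside the cavity, especially for anions and zwitterions, and PCM variants treat that leakage differently.

Use D-PCM with explicit escaped-charge compensation. Expect roughly half a unit to one unit less error, apparently because the upward bias shrinks. Without compensation, the advantage disappears.

1. Optimize the lowest conformer of each state with IEF-PCM/6-31+G*, and compute thermal corrections there.

2. Run single points with `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`. Put `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and, crucially, `ICOMP=4` in the additional PCM section. Check that the output shows compensation plus cavitation, dispersion and repulsion terms. Add the thermal corrections.

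3. Treat water and hydronium identically. Experimental solvation energies may spoil the error cancellation.

4. For each step HA + H2O → A⁻ + H3O⁺, calculate pKa = ΔG/1.364 − 1.74, using kcal/mol, 298 K and 1 M for all species.

5. Check water autoionization with pKw = ΔG/1.364 − 3.48. This setup should give about 15–16, somewhat above the true 14.

6. Run leucine and a few other known amino acids, and inspect signed errors for carboxyl and amino groups separately.

7. Take pI = (pKa1 + pKa2)/2.

Leave the cavity alone, since changing it can shift results by many units. A larger basis usually makes matters worse, probably because UAKS was calibrated with small ones.

Each pKa will still be uncertain by one or two units, so try small crystallizations on both sides of your estimate. The support for these settings comes only from the amino acids used to choose them, which makes step 6 worthwhile. If you later fit an offset, IEF-PCM may do just as well.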